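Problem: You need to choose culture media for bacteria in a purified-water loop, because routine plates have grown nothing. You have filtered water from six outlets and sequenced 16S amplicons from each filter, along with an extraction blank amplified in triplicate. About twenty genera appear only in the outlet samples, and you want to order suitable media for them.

Confirm the targets before ordering. Scarce reagent contaminants, at roughly one copy per PCR or fewer, enter tubes randomly, so real residency cannot be inferred from their absence in blanks.

Check that the blank's separate PCRs share a dominant contaminant, then find its abundance in each outlet sample. Buy media for genera exceeding that level. Drop those below about a fifth of it. Those in between are likely targets only if every blank lacks them. If load is low and no contaminant consistently dominates, amplify replicates and pursue only recurring genera that controls cannot explain.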